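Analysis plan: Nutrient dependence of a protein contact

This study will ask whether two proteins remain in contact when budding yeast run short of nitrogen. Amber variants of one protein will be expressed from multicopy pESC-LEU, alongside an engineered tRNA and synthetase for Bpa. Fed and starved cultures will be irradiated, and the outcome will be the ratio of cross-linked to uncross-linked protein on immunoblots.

Ordinarily the vector would be used as supplied and faint variants dropped as poor sites, which overlooks a handicap they all share. The leucine tRNA gene adjoining LEU2 in pESC-LEU greatly reduces Bpa incorporation in yeast, leaving little product to quantify in either condition. Although the basis is bench experience and not a documented comparison, we will inactivate that gene from the outset. We will excise the HpaI–SfoI segment, religate the blunt ends and only then construct the amber variants. All fed and starved ratios will come from this modified backbone, with matched unirradiated controls.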